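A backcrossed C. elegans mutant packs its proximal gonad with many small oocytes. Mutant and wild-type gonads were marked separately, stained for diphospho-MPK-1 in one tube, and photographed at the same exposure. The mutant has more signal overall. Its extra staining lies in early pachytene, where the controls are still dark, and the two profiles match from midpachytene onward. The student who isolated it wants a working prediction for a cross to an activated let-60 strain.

Begin with how the image arises. The antibody binds MPK-1 that MEK has phosphorylated, so brightness reflects the local balance of phosphate addition and removal. Output additionally requires substrates that act in cells at a responsive stage. Because germ cells move along the gonad as they develop, position tells us which stage receives the signal.

It follows that brightness and oocyte size can come apart when extra kinase activity falls at the wrong stage. This happens with rskn-1 loss, which gives a bright loop and normal oocytes while suppressing activated Ras.

Now insert the student's observations. The added signal lies in early pachytene, the stage at which precocious activation is thought to hurry meiotic progression and produce Ras-driven small oocytes. The expected consequence is also present, since this mutant's oocytes are small. Shared staining and exposure make a processing difference unlikely.

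The ordinary inference therefore holds. The student should treat the mutant as having increased signaling, predict enhancement of activated let-60, and make the planned cross, comparing oocyte size with both parents at the same temperature.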